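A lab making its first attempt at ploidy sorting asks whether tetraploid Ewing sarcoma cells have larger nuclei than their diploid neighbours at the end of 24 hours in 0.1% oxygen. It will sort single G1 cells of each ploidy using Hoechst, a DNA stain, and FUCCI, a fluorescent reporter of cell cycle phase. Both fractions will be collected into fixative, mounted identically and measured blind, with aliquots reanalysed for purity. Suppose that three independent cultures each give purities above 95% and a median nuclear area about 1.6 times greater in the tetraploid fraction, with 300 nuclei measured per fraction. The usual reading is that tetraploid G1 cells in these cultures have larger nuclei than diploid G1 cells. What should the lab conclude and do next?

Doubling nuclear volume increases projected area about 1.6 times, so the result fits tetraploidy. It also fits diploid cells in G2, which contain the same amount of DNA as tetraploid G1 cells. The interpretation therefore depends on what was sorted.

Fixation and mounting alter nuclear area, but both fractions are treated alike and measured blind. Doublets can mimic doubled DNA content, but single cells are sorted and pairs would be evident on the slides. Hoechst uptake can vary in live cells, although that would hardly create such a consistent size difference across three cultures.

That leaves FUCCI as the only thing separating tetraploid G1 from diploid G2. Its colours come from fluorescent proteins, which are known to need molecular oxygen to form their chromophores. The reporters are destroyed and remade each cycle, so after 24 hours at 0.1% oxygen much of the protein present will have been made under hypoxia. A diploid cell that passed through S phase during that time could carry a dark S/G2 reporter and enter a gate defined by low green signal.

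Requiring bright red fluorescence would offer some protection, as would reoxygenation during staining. A positive red signal is in fact how FUCCI ordinarily identifies G1, and the lab is sorting G1 cells with it. The red reporter is destroyed during S phase, so a G2 cell with immature green protein would be dark and would be left out. Poor maturation should therefore mainly reduce yield. A cell that skipped division, destroyed its green reporter and became red again would have entered a G1 state with a doubled genome, and so belongs in the tetraploid fraction.

The remaining question is whether the measured nuclei represent the cells as they were sorted. Both fractions go straight into fixative, so neither can grow or change ploidy afterwards. Both also come from the same hypoxic cultures, which is the comparison the question requires. Cross-contamination below 5% would shift the medians only slightly and would tend to narrow the gap, while agreement among three independent cultures makes chance an unlikely explanation.

The lab should accept the usual reading and report that, after 24 hours at 0.1% oxygen, tetraploid G1 cells in these cultures have about 1.6 times the median nuclear area of their diploid G1 neighbours. It should present the three pairs of medians with the gates and purities, treating cultures as the replicates. This claim needs no further experiment.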